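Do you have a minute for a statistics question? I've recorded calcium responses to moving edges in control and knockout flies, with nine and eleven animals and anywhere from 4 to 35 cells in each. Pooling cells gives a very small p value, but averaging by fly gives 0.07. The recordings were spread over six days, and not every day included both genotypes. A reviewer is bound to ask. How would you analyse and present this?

I'd treat the fly as the experimental unit and report the result as inconclusive if it stays near 0.07. Cells from one animal aren't independent, so the pooled p value overstates the evidence.

For the main analysis, fit a mixed model with genotype as a fixed effect and random intercepts for day and fly. In R, with lmerTest and unique fly IDs, that is response ~ genotype + (1|day) + (1|fly), using Kenward-Roger degrees of freedom. This handles the unequal cell counts, though it will probably land near your fly averages. Check the residuals, and consider a log transform if responses are positive and skewed.

Six days give a rough estimate of day variance, so also compare fly means using only days with both genotypes, with day as a fixed effect. A similar effect size is reassuring. If only one or two days were shared, genotype and day are hard to separate, and you should say so.

Plot cells as faint dots behind larger fly means, coloured by day. Give the difference with its 95% confidence interval, the exact p value, and the numbers of flies and cells.

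If the paper depends on this result, record a new cohort with its size fixed in advance and both genotypes interleaved daily. More flies will help much more than more cells.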